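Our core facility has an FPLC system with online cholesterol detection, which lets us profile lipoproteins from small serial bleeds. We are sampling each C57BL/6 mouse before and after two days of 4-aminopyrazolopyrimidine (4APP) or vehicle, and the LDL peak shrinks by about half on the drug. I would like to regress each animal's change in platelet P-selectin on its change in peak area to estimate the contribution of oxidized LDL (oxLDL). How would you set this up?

Use the change in oxLDL per mL as your predictor. Peak area captures only the first term in this relationship, where everything is relative to vehicle:

Total oxLDL ≈ LDL concentration × oxidation per unit of LDL.

In wild types, the second term can almost double as the first halves, leaving exposure about where it started. The evidence is narrow, so verify this in your animals.

1. Stabilize every bleed immediately with EDTA and antioxidants.
2. Immunoassay fixed plasma volumes for oxidized phospholipids, using E06, and for apolipoprotein B (apoB). Include oxidized and native LDL standards.
3. Count only declines per mL that exceed assay imprecision and variation in vehicle mice. Tabulate E06/apoB separately as oxidation per particle.
4. Collect the FPLC LDL fractions, pool as necessary, measure hydroperoxides at equal protein, and apply the formula.
5. If exposure is flat, lower oxidation as well with Nox2 oxidase knockouts, keeping drug and vehicle comparisons within genotype.
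6. Attribute a platelet effect to oxLDL only if adding it back restores the response and apoB-matched native LDL, checked for oxidation, does not.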